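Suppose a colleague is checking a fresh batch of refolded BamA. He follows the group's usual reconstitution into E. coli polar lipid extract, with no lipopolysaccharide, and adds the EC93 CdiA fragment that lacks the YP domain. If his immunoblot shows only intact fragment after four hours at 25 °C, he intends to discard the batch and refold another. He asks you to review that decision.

Keep the batch and repeat the assay in DMPC (14:0 phosphatidylcholine), with empty DMPC liposomes beside it. Working BamA and CdiA can give no detectable cleavage in polar extract, so such a blot would not show that either protein is faulty. Extract is an established lipid for Bam-catalysed barrel folding, but that does not qualify it for this reaction. Nobody knows why DMPC succeeds, although a thickness resembling the outer membrane's is one possibility.

The repeat should go as follows.

1. Combine 40 µl of sonicated DMPC at 20 mg/ml with 200 µl of 10 µM BamA in Tris-buffered saline (TBS, pH 8.0) containing 0.03% dodecyl maltoside. Make a second mixture with the same buffer and no protein.
2. Add 8 ml of TBS to each and leave both on ice for 30 minutes.
3. Ultracentrifuge for two hours, resuspend each pellet in 200 µl, and sonicate until translucent.
4. Dilute the CdiA fragment from urea to 1 µM in a reaction containing about 2.5 µM reconstituted BamA. Set up the empty vesicles at the same lipid concentration.
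5. Incubate for four hours at a steady 25 °C. An open bench is a poor choice because DMPC melts near 24 °C.
6. Immunoblot and measure the fraction cleaved. Include the receptor-binding mutant W1519A, which should fall to background, and a cleavage-site mutant, which should remain intact.

A good batch should give over 70% cleavage. Empty vesicles give about 10%, so a faint product band alone would not vindicate the BamA.

If cleavage also fails in DMPC, he should check how much BamA was recovered, whether it is folded and which way it faces, and then check the CdiA and its binding. If the BamA sample clearly exceeds the empty control and both mutants behave as described, he should accept the batch.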